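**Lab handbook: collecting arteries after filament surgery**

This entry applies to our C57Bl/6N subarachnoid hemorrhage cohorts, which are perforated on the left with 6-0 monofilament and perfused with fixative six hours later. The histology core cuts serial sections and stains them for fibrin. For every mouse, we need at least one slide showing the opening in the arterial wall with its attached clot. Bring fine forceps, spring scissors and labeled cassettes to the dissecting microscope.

1. **Map exits in fresh cadavers before a new cohort.** Advance the filament about 2 mm past resistance, leave it, expose the skull base and trace it from the carotid canal. Evidence on the site is limited, and it probably shifts with strain or filament size.
2. **In study mice, see the internal carotid before removing the brain, and cut it flush with the canal's inner opening.** This is the critical step. In our strain, most tears appear to lie near the sharp bend just inside the skull, so taking only the textbook bifurcation would usually miss them.
3. **Keep the bifurcation, a middle cerebral stump and the proximal anterior cerebral artery attached.** A minority of filaments travel farther, and felt resistance cannot tell you which did.
4. **Have the core section from the canal end.** Require undamaged vessel on both sides of the breach, because edge damage could come from scissors.
5. **Retain the skull base.** Its stump may hold a missing or incomplete tear. If this recurs, consider decalcifying it with the artery in place.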